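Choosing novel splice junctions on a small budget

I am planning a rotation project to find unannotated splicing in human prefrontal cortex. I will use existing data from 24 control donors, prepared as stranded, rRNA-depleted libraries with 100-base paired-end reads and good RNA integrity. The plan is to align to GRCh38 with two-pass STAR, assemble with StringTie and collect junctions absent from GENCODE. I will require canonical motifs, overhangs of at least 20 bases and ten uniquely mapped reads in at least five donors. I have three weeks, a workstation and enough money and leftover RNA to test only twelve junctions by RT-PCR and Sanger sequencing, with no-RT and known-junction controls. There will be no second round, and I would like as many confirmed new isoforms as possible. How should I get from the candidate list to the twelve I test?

Start by asking what could pass all your filters without ever having been spliced. Libraries depleted of rRNA contain plenty of intronic RNA, and human introns are crowded with similar Alu copies. If a read from one copy differs from the reference through editing or polymorphism, STAR may score it better by splitting it between two neighboring copies. That invented intron can have a canonical motif, long overhangs and a unique best placement. It can also recur across donors, so ranking by support risks spending tests on it.

Such errors should leave a signature, because the two ends of the supposed intron resemble each other. Align about 100 bases around each donor site against the same window around its acceptor. Where they match, drop the junction if both flanks have many genomic copies or the joined sequence already exists unbroken in the genome. EASTR automates this screen. Don't discard everything overlapping a repeat, since some Alu exons are real.

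Then reassemble and test the twelve best supported survivors that connect to annotated exons, using RNA from donors who express them.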